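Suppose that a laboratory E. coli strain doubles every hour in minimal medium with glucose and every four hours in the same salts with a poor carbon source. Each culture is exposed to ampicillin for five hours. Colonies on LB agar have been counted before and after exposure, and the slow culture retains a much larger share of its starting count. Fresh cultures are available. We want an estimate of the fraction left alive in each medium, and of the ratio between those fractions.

Begin with how a colony arises. If a fraction S survives and each survivor grows on agar with probability q, plates report qS. The measured protection is therefore the true protection multiplied by q(slow)/q(fast).

These probabilities need not match. Wall-damaged cells that would recover in their own liquid medium can die on rich agar. If q is near one for slow cells and near 1/50 for fast cells, protection is inflated about fiftyfold, however many plates we count.

We therefore need a count made in liquid. Wash out the drug and restore the original volume with each culture's own antibiotic-free medium. Make at least three tenfold series in that medium, passing 50 µL into 450 µL, far enough that the final wells stay sterile. Incubate at the growth temperature, limiting evaporation, until no new wells turn turbid. One cell needs several hours of lag plus about 28 doublings, or roughly five days in our slow medium.

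Let λ be viable cells per mL, and let a well at dilution i retain vᵢ mL of original sample. Cells enter wells at random, so the Poisson probability of a sterile well is exp(−λvᵢ). With pᵢ positive wells out of nᵢ, the log likelihood, apart from a constant, is

Σ[pᵢ ln(1 − exp(−λvᵢ)) − (nᵢ − pᵢ)λvᵢ].

Setting its derivative to zero gives

Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ.

Solve numerically for λ, the most probable number (MPN). Divide by the pretreatment MPN to obtain S, then compare S between media. The standard error of each log₁₀ MPN is about 0.58/√n, so three wells per dilution give 95% limits of roughly fivefold either way. Modest effects need more wells and independent cultures.

Finally, plate the same suspensions. MPN divided by the plate count estimates 1/q and should be near one before treatment. Measure it afterward in each medium, because the size of the loss rests on narrow evidence and its mechanism is unproven. Plates are suitable wherever the counts agree.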